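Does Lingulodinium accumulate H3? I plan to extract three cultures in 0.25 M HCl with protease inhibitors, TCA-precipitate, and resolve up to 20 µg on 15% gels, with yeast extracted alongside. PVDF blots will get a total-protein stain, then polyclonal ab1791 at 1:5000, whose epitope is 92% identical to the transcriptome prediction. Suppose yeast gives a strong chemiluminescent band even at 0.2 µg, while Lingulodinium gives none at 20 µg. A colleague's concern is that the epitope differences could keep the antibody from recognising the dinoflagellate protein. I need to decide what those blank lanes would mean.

The blank lanes would mean that Lingulodinium accumulates little, if any, acid-extractable H3 compared with yeast. Provided the stain shows good loading and transfer, the estimate is below roughly 1% of the yeast level per microgram of extract, since a hundred times more protein gives no band.

The epitope differences are unlikely to overturn this. For a yeast-like amount of H3 to vanish, recognition would have to fall by well over a hundredfold, given that the yeast band is still strong at 0.2 µg. At 92% identity, a short peptide epitope differs at only one to three residues. One substitution can defeat a monoclonal antibody, but a polyclonal generally binds several overlapping sites, which remain accessible on a denaturing blot. This antibody was also raised against the C-terminal region of human H3, where yeast itself differs at several positions, so the positive control already shows that it tolerates some divergence. The Lingulodinium substitutions might weaken binding severalfold, which would loosen the numerical limit, but near-total loss is improbable.

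I will report H3 as undetectable in 20 µg of acid extract from three cultures, with the yeast dilution as the sensitivity reference and the 1% limit labelled approximate. A small pool below that limit remains possible and would fit the presence of transcripts. The result argues against H3 being a bulk chromatin protein here, in keeping with the largely non-nucleosomal chromosomes of dinoflagellates.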